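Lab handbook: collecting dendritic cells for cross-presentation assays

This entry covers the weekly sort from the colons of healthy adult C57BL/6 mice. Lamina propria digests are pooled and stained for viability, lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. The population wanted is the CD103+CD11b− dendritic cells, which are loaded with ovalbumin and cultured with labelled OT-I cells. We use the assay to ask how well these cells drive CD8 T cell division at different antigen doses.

1. Confirm the target subset. Colonic CD103−CD11b+ sorts need CD14 plus CD26 to separate dendritic cells from CD64-negative macrophages. This sort takes CD103+CD11b− cells, which fall outside that mixed gate, so use the existing panel.
2. Select live, lineage-negative CD45+MHCII+ singlets, because debris and doublets reduce purity.
3. Reject Ly6C+ and CD64+ events to remove monocytes and conventional macrophages.
4. Collect CD11c+CD24+CD103+CD11b− cells, since the atypical macrophages have the opposite CD103 and CD11b pattern.
5. Rerun a small aliquot to verify purity before plating.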